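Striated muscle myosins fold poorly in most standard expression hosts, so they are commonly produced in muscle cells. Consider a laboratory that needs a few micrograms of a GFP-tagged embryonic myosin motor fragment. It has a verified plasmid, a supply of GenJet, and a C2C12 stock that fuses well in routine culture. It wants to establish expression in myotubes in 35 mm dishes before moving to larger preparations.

Success depends chiefly on the state of the cells when they meet the DNA. They should be attached myoblasts, about 95% confluent, and within hours of starting differentiation. The manufacturer's method of transfecting in suspension and replating yields sparse, small myotubes with little protein, possibly because it stresses cells that must make close contact to fuse. Mature myotubes are also unsuitable for transfection.

Plate 300,000 cells per dish about 36 hours ahead. When they are ready, incubate 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes at room temperature. Replace the medium on the cells with a second 200 µL of serum-free DMEM, since the complexes alone would scarcely cover them. Distribute the complexes dropwise and incubate for 20 minutes at 37°C, then add 2 mL warm growth medium.

After 3.5 hours, rinse with PBS and apply 2 mL differentiation medium. This consists of DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. Replace it daily until harvest on day 7, when expression is approaching its plateau and further delay risks losing the monolayer.

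Assess fusion in brightfield and confirm the protein by Western blot. To compare conditions, record five random fields at constant settings and calculate fluorescent area times total intensity.

For 60 mm dishes, plate 600,000 cells and scale DNA and volumes by 2.5. Budget for roughly a quarter of a microgram of purified myosin per dish, with wide variation. Structural work will probably require viral delivery.

The procedure has a narrow evidence base of one tagged motor fragment. Full-length myosin is untested, and the 3.5-hour interval may not be optimal. A time course should establish the harvest day for each new construct.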